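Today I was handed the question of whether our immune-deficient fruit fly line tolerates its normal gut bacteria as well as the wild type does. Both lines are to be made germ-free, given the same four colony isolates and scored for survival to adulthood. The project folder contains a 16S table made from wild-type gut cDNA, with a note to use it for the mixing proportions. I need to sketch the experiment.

A rushed result could blame the mutation for intolerance of normal flora when my mixture was never normal. Ribosome content varies between cells, so cDNA can overstate one taxon, and skewed ratios can make helpful strains worse than none.

I will survey gut DNA instead, divide each member's mean abundance by the four members' total, and mix equally dense viable suspensions accordingly. Since the evidence is sparse and varies between labs, I will first check wild-type survival and weight against natural-community and germ-free controls.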